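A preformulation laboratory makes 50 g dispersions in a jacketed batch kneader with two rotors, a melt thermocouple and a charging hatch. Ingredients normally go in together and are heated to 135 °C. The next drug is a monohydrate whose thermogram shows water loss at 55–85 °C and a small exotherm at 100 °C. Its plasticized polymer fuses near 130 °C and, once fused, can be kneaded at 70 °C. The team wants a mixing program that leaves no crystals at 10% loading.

The program follows from what produces the thermogram. Departing water can collapse a hydrate lattice into a disordered solid, which dissolves in polymer more readily than a crystal does. When that solid reorders, it releases heat, the likely source of the exotherm.

The drug is therefore easiest to dissolve after dehydration begins and before it reaches 100 °C. Yet the polymer first fuses at 130 °C. Any shared upward ramp gives recrystallized drug before it gives a melt, so the two need separate thermal histories.

Fuse the polymer and plasticizer alone at 135 °C, then cool until the thermocouple reads about 70 °C, watching the torque. Since disorder also decays with time, add the fully hydrated drug with the rotors already kneading hard. The required mass is 50 g × 0.10 / (1 − hydrate water fraction), added to 45 g of carrier. This reproduces an extruder's sequence of upstream melting, cooling and separate feeding just before a kneading block.

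The transfer to a batch kneader is reasoned rather than established. Process anhydrous drug identically and compare both products under a polarizing microscope.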